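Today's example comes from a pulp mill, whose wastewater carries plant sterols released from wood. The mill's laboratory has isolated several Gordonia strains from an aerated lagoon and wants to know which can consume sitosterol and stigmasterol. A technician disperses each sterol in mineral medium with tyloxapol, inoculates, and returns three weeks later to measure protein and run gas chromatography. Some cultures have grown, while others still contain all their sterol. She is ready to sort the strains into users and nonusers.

She can keep her positives if they repeat and the controls support them. Her negatives, however, are unfinished. A bacterium with all the right enzymes can fail with tyloxapol and grow with methyl-β-cyclodextrin, and its neighbor can do the reverse. The need belongs to the particular pairing of strain and steroid. You cannot look it up in a solubility table, and growth on sitosterol does not show that stigmasterol was adequately delivered.

Here is the step to remember. Repeat every negative with no carrier and with methyl-β-cyclodextrin, so that it has had all three deliveries. Do this even if the genome looks unpromising.

Start with 0.5–1 mM sterol and either 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol, at levels the strain tolerates on a familiar substrate. Give each delivery two controls, one with cells but no sterol and one with sterol but no cells. Subtract the protein in the first from the protein in your culture, and you have net growth. Divide the sterol in your culture by the sterol in the second, subtract that ratio from one, and you have the fraction removed. Extract the entire culture, and watch for new peaks.

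Is there still nothing? Add another substrate that the strain grows on, and run the three deliveries again.

Now write down each outcome with its conditions. Net growth together with removal, without extra substrate, means sole-carbon use, and one delivery that works reproducibly suffices. Complete removal without demonstrated growth on the sterol is a second category. Conversion to accumulating products is a third. Where nothing happened, say that activity was not detected under the conditions tried.

We do not know whether carriers act through dissolution, uptake or reduced toxicity, although they certainly cannot supply enzymes. The evidence is also narrow and concerns cholesterol and testosterone. For plant sterols, comparing the three deliveries is how she finds out.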